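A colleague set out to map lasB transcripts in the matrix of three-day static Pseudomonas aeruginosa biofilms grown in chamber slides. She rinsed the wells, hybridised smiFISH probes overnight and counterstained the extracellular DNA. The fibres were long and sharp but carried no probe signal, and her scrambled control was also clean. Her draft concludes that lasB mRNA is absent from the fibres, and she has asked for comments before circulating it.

These images cannot establish absence. RNA on the fibres is complexed with the DNA itself, probably through base pairing, so an untouched matrix tends to look negative even when the transcript is there. The missing step is a controlled, incomplete DNase I digestion before the probes go on.

She should grow fresh wells for three to five days and rinse them gently, with no fixative or permeabilisation. Matched wells should receive RNase-free DNase I at 0, 0.02, 0.05 or 0.1 mg/mL for 30 minutes at 37°C. The buffer is 100 mM Tris at pH 7.5, containing 25 mM MgCl2 and supplemental CaCl2.

One nuclease-free water rinse follows, then 15 minutes at 22°C in freshly made 40% formamide in 1× SSC. Each well gets 100 µL of hybridisation mix, with primary probes already annealed to fluorescent FLAPs, and stays sealed and dark overnight at 37°C. After a gentle wash and 15 minutes in 2 µM TOTO-1, she can image, adjusting contrast for the fibres instead of the bright dead cells.

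The key decision is how far to digest. At each concentration she should record brightness, fibre continuity and the Manders coefficient, which is the fraction of thresholded probe intensity falling in DNA-positive pixels. The right dose is the lowest with convincing signal along continuous fibres, probably 0.05 to 0.1 mg/mL. Signal can increase roughly fivefold, but fibres fade and break as the dose climbs. The enzyme-free well records native structure, and every new enzyme lot needs retitrating.

Her clean scrambled control is uninformative because the real probe was blank too. Scrambled, FLAP-only and knockout controls all need the chosen digestion. She should add sense probes to detect DNA binding and check that ssrA labels only cells. RNase treatment would not settle matters, because this RNA largely resists RNase A, while RNase H after DNase I can remove the fibres themselves.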